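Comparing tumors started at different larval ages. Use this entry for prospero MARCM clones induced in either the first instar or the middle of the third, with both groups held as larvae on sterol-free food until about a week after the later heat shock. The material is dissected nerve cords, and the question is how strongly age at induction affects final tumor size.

These samples arise from two different histories. Early clones usually contain Chinmo-positive cells and keep growing. Late clones become quiescent-like, and many of their neuroblasts lose GFP but retain Miranda. Measuring green tissue therefore exaggerates the size gap.

1. Induce sparsely, so that neighboring tumors stay separate.
2. Stain for Miranda, GFP, DNA and phospho-histone H3, so that identity, labelling and division are read separately.
3. Outline tumors across the whole cord using Miranda alone. This is the essential step, because a GFP mask discards unlabelled members. Count each connected group of surplus neuroblasts in three dimensions, including cells with nuclear Miranda.
4. Exclude normal neuroblasts by their isolated, regular positions in age- and diet-matched controls, because they also shrink and sprout extensions with age.
5. Compare Miranda totals, and give each group its own ratio of green to total cluster cells, because label loss differs between them.
6. Confirm that young clusters are fully green and that uninduced cords have none, because this definition of a clone has not been independently validated.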